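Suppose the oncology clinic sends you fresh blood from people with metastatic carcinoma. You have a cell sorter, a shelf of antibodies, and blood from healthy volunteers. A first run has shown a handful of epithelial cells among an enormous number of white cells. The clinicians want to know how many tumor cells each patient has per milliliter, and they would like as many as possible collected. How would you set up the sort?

Most of you would begin by throwing out everything CD45-positive. But some real tumor cells carry CD45, which they can pick up from leukocyte vesicles. You might lose a fifth to two fifths of them, though that rough figure comes from imaging and varies enormously between labs.

So give CD45 its own channel. In another, pool CD3, CD14, CD16, CD19, CD20 and CD56. That is your lineage cocktail. Leave out anything the tumor expresses, such as CD56 in neuroendocrine cancer. Add EpCAM, a viability dye and a nuclear stain, and stain the blood fresh, because the CD45-positive fraction shrinks in culture.

First, gate singlets and scatter generously, since these cells can be as small as leukocytes. Second, keep live, nucleated cells. Third, split them by lineage and retain both sides. Fourth, take the EpCAM-positive cells from each, setting the threshold with fully stained healthy blood and fluorescence-minus-one controls. Fifth, divide the lineage-negative cells by CD45 and keep both subsets.

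Sixth, and please write this down, give the lineage-positive, EpCAM-positive events their own tube. Tumor cells can carry CD3, CD14 or CD16 too, so the cocktail rescues only some. Image those events before counting or discarding them, and image the CD45-positive subset for doublets. Ideally, compare copy-number profiles from every subset with the patient's leukocytes, looking for alterations against a flat baseline. Genomic support is still thin, and most cells may fail sequencing, so sort extra.

Now add both lineage-negative subsets to the verified lineage-positive cells and divide by blood volume. Report each subset too, with its background from an equal volume of healthy blood.

To test recovery, include spiked cells grown for about 16 hours across a permeable insert from leukocytes, confirming that they gain CD45 and stay lineage-negative. Ordinary cell lines would hide the loss.

Finally, you still miss clusters and EpCAM-negative cells, and prognostic cutoffs from CD45-negative counts don't apply to your total.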